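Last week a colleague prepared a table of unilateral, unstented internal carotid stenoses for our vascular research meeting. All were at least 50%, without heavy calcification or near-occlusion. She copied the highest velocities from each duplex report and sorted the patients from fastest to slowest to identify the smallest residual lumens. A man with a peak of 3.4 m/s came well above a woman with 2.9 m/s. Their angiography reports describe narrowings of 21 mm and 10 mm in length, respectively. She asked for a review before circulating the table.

The order may be wrong because it leaves out lesion length. Once a stenosis is about 7 mm long, further length goes with higher velocity at a given area, even though viscous resistance suggests the reverse. A velocity ranking therefore exaggerates the tightness of long lesions.

She should record the full length L of every narrowing, using its longest diastolic view, and relate peak-systolic velocity to length over area: PSV = 0.31 × L/A + 2.02. Solving for A gives the man 0.31 × 21/1.38, or about 4.7 mm², and the woman 0.31 × 10/0.88, or about 3.5 mm². Her artery may well be the narrower one.

End-diastolic velocity provides a cross-check through A = 0.12 × L/(EDV − 0.63). Neither equation is usable near or below its velocity offset. The table should mark lesions under 7 mm and omit areas larger than the normal distal lumen.

These approximate figures should not settle treatment. Evidence from other centres is mixed, so she should obtain densitometric areas where possible and confirm that the revised order matches them better.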